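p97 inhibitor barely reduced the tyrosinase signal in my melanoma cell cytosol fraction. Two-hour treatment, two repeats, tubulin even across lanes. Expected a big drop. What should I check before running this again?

First check that the band is really dislocated tyrosinase, since most of this protein sits in membranes and melanosomes.

1. Membrane contamination is likeliest, and tubulin won't reveal it. A microfuge leaves small transport vesicles in the supernatant, which ER markers can miss. Reprobe for calnexin, TYRP1 and the vesicle marker ERGIC-53, and respin at 100,000 g for 45 minutes. Dislocated tyrosinase should generally stay soluble, be digested by trypsin without detergent, and run deglycosylated, near 55 to 60 kDa.
2. The pool may predate treatment, especially if you added proteasome inhibitor first. Compare vehicle, MG132, p97 inhibitor and both for four hours, starting the p97 inhibitor 30 minutes early. Look for loss of the MG132-induced band.
3. The inhibitor may be inactive. Check lysates for polyubiquitin accumulation, and if it is absent, try fresh CB-5083 at 1 to 5 µM.

If MG132 induces no band, there may be too little dislocation to detect, so try a cycloheximide chase of Endo H-sensitive tyrosinase.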